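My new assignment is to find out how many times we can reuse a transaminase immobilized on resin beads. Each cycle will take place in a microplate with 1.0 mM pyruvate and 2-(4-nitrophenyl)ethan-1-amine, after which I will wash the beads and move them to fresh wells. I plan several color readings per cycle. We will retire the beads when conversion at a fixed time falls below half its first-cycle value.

The color is a precipitate, and stirring it up would put beads in suspension too. With free enzyme, shaking film side down gathers it transparently on a clear adhesive seal. I'll try that at 37 °C and 600 rpm, reading upright at 440 nm and averaging nine positions. Each cycle keeps a single film, since swapping it midway would lose the deposit. Pyruvate standards, reacted to completion for 24 h, give me a roughly straight calibration over 0.1–1.0 mM.

I don't know whether beads retain pigment, which could pass for lost activity. They may also block light. First I'll run a spare plate with bead reactions, standards and matching transaminase-free blanks, including plain beads. At the end I'll peel and rinse the film, read it and the liquid separately, and subtract the blanks.

If much more color stays behind with beads, I'll calibrate with beads present and verify conversion by HPLC. If deposition matches, the pyruvate curve with bead blanks will do. I'll apply our halfway cutoff using whichever calibration that check supports.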